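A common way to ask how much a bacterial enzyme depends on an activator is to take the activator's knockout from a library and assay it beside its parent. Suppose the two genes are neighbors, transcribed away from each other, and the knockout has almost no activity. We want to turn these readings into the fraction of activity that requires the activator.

Start with what produces each reading. Let B be background from other enzymes, E the target's normal activity, and f its dependent fraction. The parent gives P = B + E, a target knockout gives T = B, and an activator knockout gives R = B + (1 − f)E. Hence f = (P − R)/(P − T), provided B is equal across strains.

The expression for R assumes an intact target. Library construction, however, replaces everything between two homology arms, chosen from gene boundaries that may have been wrong. If that removal disables the target, R = B whatever f is. The formula then returns 1 even when the truth is 0, in every replicate.

The removed interval must therefore be known first. Locate the construction primers' arms in the parent genome, or sequence both cassette junctions, and inspect the current annotation on both strands. If the interval reaches the target or its control region, rebuild the deletion inside the activator's coding sequence, sequence its junctions, and measure R again. Supplying the activator alone on a plasmid should rescue this strain, whereas it cannot repair a broken target.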